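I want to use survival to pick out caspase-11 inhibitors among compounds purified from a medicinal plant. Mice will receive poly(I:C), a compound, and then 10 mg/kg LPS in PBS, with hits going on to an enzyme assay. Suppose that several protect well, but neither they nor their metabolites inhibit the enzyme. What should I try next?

Look at how many ways there are to pass your screen. Selecting for the failure of a process collects agents against any of its indispensable parts, whichever one you had in mind. At this dose TLR4 can be as indispensable as caspase-11, so you may be collecting TLR4 blockers, and screening more compounds could just bring more.

Recalibrate the challenge, because poly(I:C) alone doesn't make TLR4 dispensable for death. Starting near 25 mg/kg in PBS, find the lowest dose at which your own primed *Tlr4*−/− mice reliably reach humane endpoints, observing past 48 hours. Check that *Casp11*−/− mice retain an edge, and accept that their survival may be only 20–30%. Retest the hits at that dose in *Tlr4*−/− mice, in groups sized for partial rescue. Set aside those that lose their effect, and examine the rest against downstream targets such as gasdermin D.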